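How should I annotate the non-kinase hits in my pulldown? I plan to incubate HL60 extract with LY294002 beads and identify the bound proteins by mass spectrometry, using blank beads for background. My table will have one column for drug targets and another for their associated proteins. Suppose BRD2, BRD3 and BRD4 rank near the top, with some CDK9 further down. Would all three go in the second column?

No. LY294002 beads strongly enrich these three BET proteins from HL60 extract, and the compound binds BRD4's first bromodomain directly. Finding CDK9 doesn't make them passengers.

To confirm this in your sample, divide one extract among blank beads and LY294002 beads with vehicle, saturating I-BET151 or MgATP. Blot for BRD4, BRD3 and CDK9. Direct binding is supported if the BET proteins exceed background, leave with I-BET151 while CDK9 stays, and stay when MgATP removes CDK9. Meanwhile, enter the trio as putative direct binders, with indirect capture not excluded.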